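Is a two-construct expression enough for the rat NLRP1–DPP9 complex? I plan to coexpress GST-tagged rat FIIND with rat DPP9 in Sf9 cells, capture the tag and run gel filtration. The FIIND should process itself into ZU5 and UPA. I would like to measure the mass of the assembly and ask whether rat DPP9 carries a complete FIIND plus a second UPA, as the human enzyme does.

Your only source of the second UPA is FIIND's own cleavage. With human FIIND M1184V in Sf9 cells, that supplies too little: the proteins pull down and coelute, but SEC–MALS finds essentially just DPP9 dimer. Expressing UPA separately yields the ternary complex, at roughly 250 kDa. The same need is unproven for rat proteins, but added UPA is the place to start. Otherwise you could mistake a supply problem for a species difference.

Align the rat and human proteins, and fuse SUMO directly to the rat equivalent of human residue 1213, so that cellular proteases expose the native UPA N-terminus. Coexpress this with DPP9 and TEV-cleavable GST–FIIND. After GST capture, TEV cleavage and gel filtration, reinject 50 µl at 0.5–1.0 mg/ml on Superose 6 with MALS. Compare the leading peak with masses calculated from your rat constructs.

Even the human results vary between labs, so measure a small preparation without SUMO–UPA too. Keep the third construct unless that control gives the heavier species and you confirm what it contains.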